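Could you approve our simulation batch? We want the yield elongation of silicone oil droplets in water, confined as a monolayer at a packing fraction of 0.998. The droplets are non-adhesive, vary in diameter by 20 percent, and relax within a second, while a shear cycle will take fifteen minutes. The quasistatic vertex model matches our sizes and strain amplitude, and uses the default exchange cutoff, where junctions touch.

Viscous lag is the standard objection to a quasistatic model, but one-second relaxation in a fifteen-minute cycle answers it.

That separation of times describes the packing as a whole, though. It doesn't establish that each small piece evolves smoothly up to its geometric limit. Your default cutoff assumes just that, so the model will preserve contacts that real droplets have lost, and return too high a yield elongation.

Contacts in such emulsions can snap shut with a flat section still roughly as long as a junction is wide. This needs no adhesion, and remains unexplained.

Turn the batch into a cutoff scan. Write the junction center separation as ℓ = α√((1−φ)/ρ), with φ the packing fraction and ρ the droplets per area, and try α = 2.0, 3.0, 4.4 and 5.5. The first is classical, while 4.4 is a model-dependent estimate from one emulsion system. Measure yield elongation and equatorial packing in a pilot movie, fit α to match, and compare that cutoff with the separation at which your filmed contacts start to collapse.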